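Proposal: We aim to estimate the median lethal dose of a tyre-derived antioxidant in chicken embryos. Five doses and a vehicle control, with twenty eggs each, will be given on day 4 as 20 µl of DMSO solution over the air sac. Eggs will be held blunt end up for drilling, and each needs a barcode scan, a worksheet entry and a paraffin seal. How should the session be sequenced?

Review: Several small jobs could fall between administering the dose and putting the subject away. Any procedure that parks an organism beside a concentrated deposit risks turning those clerical minutes into an unrecorded exposure.

Here the deposit is DMSO, and the embryo, being uppermost on the yolk, sits just below it until the egg is tipped. This probably explains reports that even brief upright waits raise mortality. The penalty has not been properly measured, so you could not correct for it afterwards. Extra deaths could pull the estimated lethal dose downwards, and unequal waits between groups could bend the curve.

Build the sequence around keeping each egg's upright time after dosing to seconds. Randomise the six groups through the session, and melt the paraffin before beginning. Scan one egg, disinfect and drill it, deliver the dose, seal it and immediately set it on its side. The worksheet entry and the next egg both wait until it is down. Carry the eggs back horizontally to random incubator positions and keep them lying that way, with no upright settling period.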